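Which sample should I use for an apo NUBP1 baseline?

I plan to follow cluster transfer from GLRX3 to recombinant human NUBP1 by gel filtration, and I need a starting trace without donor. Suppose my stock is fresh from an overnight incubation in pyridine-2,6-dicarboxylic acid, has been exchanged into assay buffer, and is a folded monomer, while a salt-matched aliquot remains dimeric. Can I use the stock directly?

Yes, you can. The misleading baseline comes from untreated recombinant NUBP1, which can be fully dimeric despite being colorless and essentially without cluster. Starting there hides the switch from monomer to dimer on cluster binding. Your overnight incubation is the chelator treatment that separates those subunits, and your protein is folded and monomeric while the salt control stays paired. You have also removed the chelator, so there is no preparation left to do. Run the stock as your working apo baseline, then add cluster-loaded GLRX3 to the rest.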